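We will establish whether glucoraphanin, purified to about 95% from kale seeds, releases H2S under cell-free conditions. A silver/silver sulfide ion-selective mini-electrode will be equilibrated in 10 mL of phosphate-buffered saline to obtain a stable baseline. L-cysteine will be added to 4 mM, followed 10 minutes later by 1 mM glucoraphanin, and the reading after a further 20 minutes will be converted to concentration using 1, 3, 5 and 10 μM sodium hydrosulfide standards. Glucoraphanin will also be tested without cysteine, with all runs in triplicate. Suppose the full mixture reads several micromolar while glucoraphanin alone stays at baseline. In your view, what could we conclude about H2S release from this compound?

Let's put the two vessels side by side. One contains glucoraphanin, and the other contains glucoraphanin plus 4 mM cysteine. Their difference could reflect a reaction between the two, but it could equally come from cysteine alone, which we haven't run for the full time.

How much could cysteine contribute? Our electrode senses sulfide through silver activity at its surface, and thiols also bind silver. Sulfide is strongly preferred, but cysteine is about a thousand times more concentrated than the signal we're claiming. An apparent response of just 0.1% gives 4 μM, as would that fraction of cysteine supplying real sulfide through contamination or decomposition. Interference on this scale is quite plausible. Our baseline precedes the cysteine, and standards in plain buffer won't correct for it.

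The ten minutes before glucoraphanin help if we record them. A flat cysteine trace followed by a clear rise would be encouraging. However, the final reading alone includes any cysteine step and another twenty minutes of drift, and we can't simply subtract voltages as concentrations because the response is logarithmic.

We should also ask what else is in the powder. At 95% purity, we could have roughly 50 μM of other compounds. Isothiocyanates such as sulforaphane can release H2S with cysteine, so converting a tenth of that amount would suffice. This matters only if the impurities are reactive, which chromatography can check.

As it stands, we can conclude that glucoraphanin alone gives no detectable sulfide under these conditions and that the mixture produces an electrode response. We haven't established cysteine-dependent release. We need cysteine plus vehicle for the full thirty minutes, with matched pH and standards prepared in 4 mM cysteine. An excess over that blank, confirmed by trapping headspace H2S, would show release from the preparation, and its persistence after repurification would support glucoraphanin as the source.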